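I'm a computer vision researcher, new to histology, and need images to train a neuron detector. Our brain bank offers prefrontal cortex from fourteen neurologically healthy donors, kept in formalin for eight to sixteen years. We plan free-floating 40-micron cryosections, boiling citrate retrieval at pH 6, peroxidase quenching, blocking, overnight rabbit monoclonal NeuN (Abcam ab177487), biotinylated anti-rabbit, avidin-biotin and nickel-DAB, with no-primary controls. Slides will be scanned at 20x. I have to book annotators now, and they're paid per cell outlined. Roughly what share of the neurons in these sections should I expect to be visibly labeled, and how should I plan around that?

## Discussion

What does NeuN normally label? In briefly fixed cortex it marks the great majority of neurons. But that reputation rests on tissue fixed for hours to weeks. Yours has spent eight to sixteen years in formalin. Crosslinking continues in storage, old formalin can turn acidic, and NeuN staining is particularly sensitive to long fixation, though results on this differ between labs. Healthy donors don't protect you from that.

Will the protocol rescue it? Boiling citrate reverses some masking, and this antibody with nickel-DAB is sensitive. Still, amplification needs an accessible target, and I doubt retrieval will restore most of it after a decade. Could section thickness be the larger problem? I think not, since 40 microns is routine for free-floating staining. Would your controls reveal the loss? No. Omitting the primary tests background, and says nothing about missed neurons.

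What would that do to the dataset? Annotators would outline the few cells that stain. The bill would be small, but the detector would learn that many real neurons are background. The loss would probably vary by donor too, so I couldn't apply one correction.

I would expect a minority of neurons to be clearly labeled, plausibly under a quarter, with some donors essentially blank. I am fairly confident of substantial loss, but the fraction is a rough guess.

So book only a small pilot now. Stain a section from every donor alongside briefly fixed cortex as a positive control, and compare counts with adjacent sections stained with cresyl violet. That is a Nissl stain, which tolerates long fixation much better. Unless NeuN surprises you, build the dataset on Nissl and budget from those counts, using annotators who can tell neurons from glia. If the detector must work on NeuN images, request briefly fixed tissue instead.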